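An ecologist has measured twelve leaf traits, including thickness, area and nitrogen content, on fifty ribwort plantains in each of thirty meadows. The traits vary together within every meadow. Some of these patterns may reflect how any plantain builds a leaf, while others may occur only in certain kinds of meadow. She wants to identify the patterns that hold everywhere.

Suppose each plant has Q hidden properties, and each trait is a weighted sum of them plus noise. Some weights apply everywhere, while others depend on meadow type. After standardization within meadows, the nᵢ plants of meadow i, of type k, follow

Xᵢ = Fᵢ[C, Bₖ]ᵀ + Eᵢ.

C contains Q−s universal columns, Bₖ contains s local columns, and the scores Fᵢ are assumed uncorrelated with unit variance.

A single meadow's PCA estimates a noisy, rotated mixture of C and Bₖ. Consequently, even optimally aligned PCAs often fall below .95 congruence although C is identical. The equation suggests a better criterion: if C really is universal, requiring it everywhere should sacrifice almost no fit.

We therefore minimize the total squared residual. With loadings fixed, the score constraint reduces this to maximizing trace(FᵢᵀXᵢ[C, Bₖ]). Writing the singular value decomposition Xᵢ[C, Bₖ] = UDVᵀ gives Fᵢ = √nᵢ·UVᵀ. With scores fixed, C follows from regressing all stacked data on the universal scores, and Bₖ from regressing type k's data on its local scores. Alternate to convergence, beginning with pooled PCA for C and each type's residuals for Bₖ.

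Because types are unknown, move each meadow to its best-fitting type and refit until none moves. Retain the best result from 25 random partitions and one from the entirely local model. A scree plot of entirely local models supplies the number of types. Take Q from biology if possible, since scree plots often undercount it, and try the runner-up.

Finally, calculate the explained fraction of variance R(s) for s = 0,…,Q. Freeing a universal column captures only noise, so gains should collapse after the right s. Maximize [R(s)−R(s−1)]/[R(s+1)−R(s)], inspecting the curve for the endpoints this excludes.

Rotate C and Bₖ separately, and compare starts and adjacent solutions, because similar local patterns can masquerade as universal ones.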